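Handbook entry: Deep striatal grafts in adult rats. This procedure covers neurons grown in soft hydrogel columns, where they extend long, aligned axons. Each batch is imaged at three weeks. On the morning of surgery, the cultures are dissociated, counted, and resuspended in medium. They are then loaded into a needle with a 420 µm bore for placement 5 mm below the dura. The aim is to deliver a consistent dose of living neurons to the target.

An open needle can take in brain tissue as it descends, crushing a soft, preorganised graft against the plunger. Intact columns therefore call for a sealed, slit sheath that is torn open at depth. These neurons, however, are injected in suspension and have no architecture left to crush. A sheath would widen the wound needlessly, so use ordinary injection.

1. Check viability and adjust the concentration, because the dose depends on the number of live cells.
2. Mix gently just before loading, since cells settle quickly.
3. Fill the sterile, uncovered needle without bubbles, because trapped air makes the delivered volume unreliable.
4. Under approved anaesthesia and analgesia, open the dura and advance slowly to the coordinates, which limits tissue distortion.
5. Inject at the protocol's slow rate, so the tissue can accommodate the fluid.
6. Wait several minutes and withdraw gradually to reduce backflow along the track.
7. Recheck viability in the leftover suspension, so that any decline during the session is recorded.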